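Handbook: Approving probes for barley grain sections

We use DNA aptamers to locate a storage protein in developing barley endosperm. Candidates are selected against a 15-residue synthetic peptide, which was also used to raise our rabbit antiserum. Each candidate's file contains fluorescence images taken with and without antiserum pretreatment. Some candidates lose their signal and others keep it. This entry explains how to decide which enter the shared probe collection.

Do not reject a candidate just because it keeps staining. Fifteen residues can hold two epitopes, and the rabbit may have responded to only one. How often this happens is unknown, so test each case.

1. Capture the antiserum's antibodies on protein A beads, wash and split. Give half 3 µM peptide for an hour. The peptide-free half measures background.
2. Wash three times, so that only antibody-bound peptide remains.
3. Give both halves 1 µM aptamer for an hour. Run a blocked candidate separately as a negative control.
4. Wash three times, elute with 0.15 M NaOH and neutralise with equimolar HCl to permit real-time PCR.
5. Quantify replicates against standards, and divide copies with peptide by copies without. Enrichment, with the blocked candidate near background, supports separate epitopes.
6. Pre-incubate 250 nM aptamer with a 50-fold molar excess of recombinant protein and stain with the mixture, because beads cannot establish tissue specificity. Its signal should fall while an unrelated aptamer's holds.
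7. Confirm endogenous binding by pull-down from grain homogenate and antibody blotting.

Approve candidates whose results agree. Additional targets remain possible, so check null-mutant grain where available.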